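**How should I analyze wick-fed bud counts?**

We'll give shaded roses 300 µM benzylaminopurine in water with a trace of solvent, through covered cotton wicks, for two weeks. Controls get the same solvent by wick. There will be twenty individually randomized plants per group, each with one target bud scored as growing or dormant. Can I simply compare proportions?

**Best answer**

Stem wounding might seem a confounder, but both groups are pierced alike.

Comparing by assigned treatment also presumes that the cotton passes on what it takes up. Heavily loaded solutions can crust on fibers, probably through water loss, so that undelivered doses look ineffective. Sugar at 300 mM or more can do this, and is better fed through a cut rachis. Your feed contains no sugar, however, and its hormone is a thousand times more dilute. The bulk solute needed for that crust is absent, and wicks deliver this hormone effectively at your concentration.

Go ahead as planned. Use Fisher's exact test, with the plant as the unit, and report the difference in proportions with a confidence interval.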